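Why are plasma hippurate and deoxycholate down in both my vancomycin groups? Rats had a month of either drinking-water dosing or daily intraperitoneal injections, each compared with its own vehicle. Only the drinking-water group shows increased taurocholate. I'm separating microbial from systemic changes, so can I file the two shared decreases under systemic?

No. Despite mainly renal clearance, injected vancomycin may reach gut bacteria, and both decreases are expected with repeated dosing. Taurine-conjugated primary bile acids flag gut exposure more selectively, but unchanged taurocholate doesn't exclude it.

If several secondary bile acids fall repeatedly and the injected profile resembles the oral one, don't subtract it as systemic, or you may underestimate microbial effects. The mechanism remains unconfirmed, so measure fecal drug and microbiota in both groups. Check kidney injury markers too, because hippurate falls by either route and also depends on the host.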